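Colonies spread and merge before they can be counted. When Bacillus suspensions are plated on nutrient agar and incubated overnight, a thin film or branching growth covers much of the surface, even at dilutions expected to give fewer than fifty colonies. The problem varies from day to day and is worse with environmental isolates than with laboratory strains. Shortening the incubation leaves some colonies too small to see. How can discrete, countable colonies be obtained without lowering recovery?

Dry the plates more thoroughly first. Bacillus spreads in surface moisture, which probably explains the daily variation. Pour agar at about 45 to 50 °C to limit condensation, leave the plates at room temperature overnight, then dry them open in a laminar flow cabinet for 20 to 30 minutes, stopping before the surface wrinkles. Spread no more than 100 µL, let it absorb completely, and incubate inverted and unsealed.

If environmental isolates still spread, raise the agar from 1.5% to between 2 and 2.5%, since wild strains often swarm more readily and firmer agar restrains them. Incubating at 30 °C also helps keep colonies smaller. Aim for 25 to 80 per plate, mark them on the base at 14 to 16 hours, then add newcomers at 24 and 48 hours so that late starters are counted.

For persistent spreaders, especially rhizoid types such as B. mycoides, use pour plates with a 5 mL agar overlay. Spores tolerate agar at 45 °C well, although injured vegetative cells may not. Avoid bile salts and extra salt, which can reduce recovery.

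Compare dried plates, firmer agar and overlays in triplicate from one suspension, and keep the simplest method that gives discrete colonies without lowering the count. If none works, a most probable number count in broth avoids spreading altogether.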